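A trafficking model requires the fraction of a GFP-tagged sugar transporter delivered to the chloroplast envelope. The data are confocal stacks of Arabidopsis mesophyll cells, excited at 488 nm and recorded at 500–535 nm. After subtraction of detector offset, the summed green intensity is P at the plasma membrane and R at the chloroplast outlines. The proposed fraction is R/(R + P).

The detector adds photons regardless of source. Chloroplast autofluorescence can outline the organelle in green despite chlorophyll's red peak, so R = G + A, where G is GFP and A is autofluorescence. Thus R/(R + P) can be positive when G is zero.

Separating two unknowns requires more than one intensity. Record outline spectra and fit S(λ) = Gg(λ) + Aa(λ), where g and a are spectra of GFP and unlabeled chloroplasts, each normalized to sum to one over 500–535 nm. Use G/(G + P) only if G exceeds fits from GFP-free cells and markers or immunogold then place it in the envelope.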